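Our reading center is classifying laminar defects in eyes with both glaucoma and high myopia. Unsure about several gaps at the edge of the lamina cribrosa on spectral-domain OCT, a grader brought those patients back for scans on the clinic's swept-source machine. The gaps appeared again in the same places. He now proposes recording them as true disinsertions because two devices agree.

Both machines may share a blind spot. Unless it has polarization-diversity detection, a swept-source instrument also records only the light that matches its reference polarization. Birefringence in the sclera can then blacken intact laminar margins on either device. A change between scanners would have been suspicious, but that check is unvalidated, and agreement does not prove a defect.

Ask the manufacturer whether the second machine records two orthogonal channels and sums their intensities. If so, the persistent gaps support disinsertion, once shadows are ruled out.

Otherwise, obtain dense volumes on a two-channel instrument with equal reference powers. Identify each gap in the |E1 + E2|² reconstruction, which behaves like conventional OCT, before switching to |E1|² + |E2|² at the same position. Keep only unshadowed gaps that stay open, and compare both en face views.

Until then, record suspected defects, name both devices, and state that birefringence artifact has not been ruled out. Myopia should not sway the verdict, since the evidence is too slight to make it a risk factor for this artifact.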